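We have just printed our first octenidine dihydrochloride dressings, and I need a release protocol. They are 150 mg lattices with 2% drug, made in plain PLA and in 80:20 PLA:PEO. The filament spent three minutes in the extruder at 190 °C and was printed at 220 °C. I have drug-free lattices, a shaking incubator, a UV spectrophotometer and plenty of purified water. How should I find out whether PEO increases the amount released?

Use 2 wt% Tween 20 as your main medium, and set its volume from the solubility of heat-treated drug. Although the purchased salt dissolves in water, printing at your temperature can make it poorly soluble without destroying its activity. Water could show next to nothing from both formulations, even if one can release nearly everything.

First, heat some powder for three minutes at 190 °C and five minutes at 220 °C. Dissolve 20 g of Tween 20 in 980 g of water and measure how much treated powder dissolves at 37 °C. Try treated and untreated powder in water too, because this advice rests on little evidence and the suspected loss of HCl is unconfirmed.

Next, assay spare lattices for their actual drug content, M. You need a volume of at least 3M divided by the treated drug's solubility. For your nominal 3 mg, 20 mL is enough if solubility is at least 0.45 mg/mL. Otherwise, use more.

Shake individually weighed lattices at 37 °C and 100 rpm, with companion sets in water and culture medium. Take 1 mL after 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours, topping up with warm medium each time.

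Measure absorbance at 280 nm. Tween and culture medium can contribute there, so calibrate in each liquid and subtract the readings from drug-free lattices. The released fraction is (CₙV + vΣCᵢ)/M, with Cₙ the present concentration, V the vessel volume, v the 1 mL sample and ΣCᵢ the total of the earlier concentrations.

Finally, extract the used lattices to check that released and remaining drug add up. A large gap between Tween and water points to a limit imposed by the medium. Little release in either, with the drug still inside, points to polymer retention. Judge PEO's effect from the Tween curves, remembering that a wound would probably receive less.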